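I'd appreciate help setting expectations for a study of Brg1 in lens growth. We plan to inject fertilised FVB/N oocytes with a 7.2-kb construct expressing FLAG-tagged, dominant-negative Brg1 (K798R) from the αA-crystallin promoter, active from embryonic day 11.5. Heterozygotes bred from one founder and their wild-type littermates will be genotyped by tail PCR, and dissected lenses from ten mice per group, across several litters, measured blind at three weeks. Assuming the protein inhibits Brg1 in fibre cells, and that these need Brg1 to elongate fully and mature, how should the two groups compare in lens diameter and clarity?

I'll start with the DNA, which lands at a random site. With one founder, a disrupted gene would travel with the transgene and could mimic its effect. But heterozygotes retain an intact copy, so the insertion would have to hit one of the few dosage-sensitive lens genes or misregulate a neighbour. That seems unlikely beside the direct effect expected, though a second line would settle attribution.

Next I follow the protein into fibre cells, largely sparing the epithelium. Expression begins as primary fibres elongate and continues in secondary fibres, which supply most of the lens's bulk. Poor elongation reduces that bulk, while incomplete maturation leaves nuclei and disordered cells that scatter light. Fibres are never shed, so the defects accumulate through three weeks.

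Finally I reach dissection, where fragile lenses could rupture and leave material behind. That would need to happen often to distort the comparison, and should be visible, so I'd record ruptures and measure intact lenses promptly in warm isotonic buffer.

I expect the transgenic lenses to be smaller in diameter and cataractous, probably with central opacity, while wild-type littermates have clear, normally sized lenses. The size of the difference will depend on this line's expression level.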